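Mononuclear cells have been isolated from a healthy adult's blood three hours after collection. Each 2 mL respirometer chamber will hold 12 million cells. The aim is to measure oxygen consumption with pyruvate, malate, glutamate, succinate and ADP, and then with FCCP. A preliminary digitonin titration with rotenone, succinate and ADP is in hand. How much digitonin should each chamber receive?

Start from what each rate requires. ADP enters only permeabilized cells, so ADP-stimulated capacity (P) is underestimated when digitonin is scarce. FCCP crosses intact membranes, so uncoupled capacity (E) suffers less. Underdosing therefore gives E above P.

Excess digitonin depresses E first. Since electron transfer supported P moments earlier, E below P must be an artifact. Greater excess lowers both rates, so agreement alone is insufficient.

In healthy blood mononuclear cells with these substrates, the true capacities are about equal. It follows that the correct dose gives E/P near 1 with both rates high. The preliminary titration never measures E, and its biphasic curve peaks at too high a dose.

Test doses below that peak in separate chambers, for example 24, 36, 48, 60 and 72 µg here. Add digitonin with pyruvate and malate, and wait about 15 minutes. Add ADP, glutamate and succinate, then titrate FCCP without oligomycin, avoiding overshoot. Obtain the residual rate with rotenone and antimycin A, and compare doses using E/P = (FCCP rate − residual)/(ADP rate − residual).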